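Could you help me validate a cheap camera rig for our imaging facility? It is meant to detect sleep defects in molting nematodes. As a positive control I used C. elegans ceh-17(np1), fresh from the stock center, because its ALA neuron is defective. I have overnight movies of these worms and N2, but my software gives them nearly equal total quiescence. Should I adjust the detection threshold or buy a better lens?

Your rig may be right, so fix the control before changing the optics. That stock carries an X-linked nonsense allele, fln-2(ot611), and has roughly normal total quiescence. Its deficit emerges after outcrossing. Tuning the software until the strains separate could build an error into every future recording.

1. Genotype fln-2 by allele-specific PCR or sequencing in the stock, your N2 and the males you will mate.
2. Backcross to verified N2 for several rounds. Recover a line homozygous for np1 and confirm that ot611 is gone. This is your positive control for reduced quiescence.
3. Calibrate independently of the mutants. Take a frame every two seconds, subtract consecutive images and start by treating change below 1% of body size as quiescence. Paralyzed worms should score as still and awake larvae as active. Use the actual chambers, because confinement can induce sleep.
4. Record N2, the original stock and the new line under matched conditions. Include time outside lethargus to catch general movement defects.
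5. Divide quiescent frames by all frames in ten-minute windows. Label still runs longer than six seconds as sleep and the remainder as motion. Export bout durations, transition counts and lethargus length.
6. Fit sleep duration against preceding motion duration, strain and their interaction, with a random effect for each worm. N2 should sleep longer after longer activity, while both mutant lines should show an impaired relationship. You can try this on your existing movies today.

A working rig should show shorter sleep bouts and longer motion bouts in the outcrossed line, without a change in lethargus length. In your facility notes, attribute the masking to genetic background. The case against fln-2 itself is incomplete, since crossing removes other variants too, and settling it would mean putting ot611 back alone.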